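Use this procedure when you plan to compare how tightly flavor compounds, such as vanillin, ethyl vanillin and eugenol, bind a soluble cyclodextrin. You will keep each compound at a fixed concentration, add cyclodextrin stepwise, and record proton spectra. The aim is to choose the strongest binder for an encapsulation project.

1. Track all resolved, nonexchanging guest protons. Relying on one can reverse rankings in AMP–glycine work, so check consistency here.

2. Measure replicate cyclodextrin-free samples to learn how much movement is noise.

3. Fit each proton to δ = δ₀ + Δδmax·f, taking the bound fraction f from the quadratic 1:1 equation, because binding depletes free host. Never rank straight lines, which cannot separate amplitude from affinity.

4. Chart log Kd and bootstrap intervals against shift size, noting plateaus, to see whether well-defined curves disagree.

5. If large, saturating shifts conflict, list them separately and check pH and referencing. One number would conceal the conflict.

6. Otherwise, fit one Kd per guest, leaving δ₀ and Δδmax free for each proton, and show the spread. This favors reliable shifts and agrees with independent measurements for cyclodextrin complexes.

7. Rerank without each proton to expose dependence on it. If no well-constrained curve remains, mark the value as resting on one signal.

8. Select the guest whose lead exceeds uncertainty and survives every informative omission. If the order flips, record the responsible proton and decide by calorimetry.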